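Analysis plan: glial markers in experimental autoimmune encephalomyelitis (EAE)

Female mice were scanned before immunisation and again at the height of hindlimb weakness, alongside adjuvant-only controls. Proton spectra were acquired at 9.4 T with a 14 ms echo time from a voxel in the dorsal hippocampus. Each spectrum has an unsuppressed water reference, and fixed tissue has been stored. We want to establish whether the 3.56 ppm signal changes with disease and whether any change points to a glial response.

Signal near 3.56 ppm arises from a myo-inositol multiplet and an overlapping glycine singlet, in proportions set by the tissue. In mouse lumbar cord grey matter, glycine is an abundant neurotransmitter and appears to dominate, so a rise there during EAE is more plausibly glycine. Our voxel is in the hippocampus, where glycine is low and myo-inositol is the main contributor. We will therefore use the conventional myo-inositol assignment.

1. We will check that voxel placement matches across animals and sessions, because a different mixture of tissues can mimic a metabolic change.
2. With group labels hidden, we will exclude spectra that fail our usual brain limits for linewidth and signal-to-noise ratio.
3. We will fit the remainder with our standard brain basis, matched to the sequence and echo time. The range will extend to 4.2 ppm to include myo-inositol's 4.06 ppm resonance, and we will inspect residuals as usual.
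4. We will accept estimates with Cramér-Rao bounds up to about 15% and report how many animals pass in each group.
5. We will confirm that creatine is stable relative to water before forming ratios. If it changes, we will report water-referenced values instead.
6. We will compare the change from baseline between EAE and control mice, giving the difference with its confidence interval.
7. We will stain the stored hippocampal tissue for astrocytes and microglia, since spectroscopy gives only indirect evidence about these cells.

Additional scans to reassign the peak are unnecessary for this region. If the fitted signal rises, with myo-inositol's other resonances following, we will report increased hippocampal myo-inositol consistent with a glial response. We will describe gliosis as demonstrated only if the staining supports it.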